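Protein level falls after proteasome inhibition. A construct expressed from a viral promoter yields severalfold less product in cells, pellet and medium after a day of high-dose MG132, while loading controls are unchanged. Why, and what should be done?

The likeliest cause is reduced synthesis. A day of high-dose MG132 can lower the construct's mRNA, even from a constitutive viral promoter, and also suppresses translation through eIF2α phosphorylation. These losses can outweigh blocked degradation, so a shorter-lived or secreted product falls while long-lived loading controls barely change. Loss from the pellet and medium too argues against aggregation or increased secretion.

Repeat with 1, 5 and 10 µM MG132 for 4 to 8 hours against matched DMSO, choosing the mildest treatment that accumulates ubiquitin conjugates while preserving viability and transgene mRNA. Include the original condition to separate these causes:

1. The transcript has fallen. The direction varies between systems, and CMV can also go up, so check by RT-qPCR on DNase-treated RNA with no-RT controls and stable reference genes. If an unrelated reporter's mRNA from the same vector also falls, suspect a promoter-level or global effect. EF1α or PGK may help, but need the same check.
2. Translation has stalled. A ten-minute puromycin pulse followed by an anti-puromycin blot will show reduced incorporation. Shorter, milder treatment should help.
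3. Expressing cells are dying. Equal protein loading hides this, so count cells and check cleaved PARP. Reduce the dose, and the amount of construct if it is itself toxic.
4. Stress has increased lysosomal degradation. If the other checks are normal, look for rescue with 100 nM bafilomycin A1 during the last few hours.

This result neither establishes nor rules out proteasomal degradation. To test that directly, run a short cycloheximide chase with and without a more selective inhibitor, such as 100 nM bortezomib, or use a pulse-chase if the protein is long-lived.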